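Staining for O4 is meant to tell you how many cells have joined the myelin-forming lineage. I read that in reprogrammed rat fat stromal cells, the factor Sox10 alone brings up O4 without completing the conversion, so incomplete recipes look successful. What I take from this is that an unfamiliar cell population can carry a familiar badge for its own reasons.

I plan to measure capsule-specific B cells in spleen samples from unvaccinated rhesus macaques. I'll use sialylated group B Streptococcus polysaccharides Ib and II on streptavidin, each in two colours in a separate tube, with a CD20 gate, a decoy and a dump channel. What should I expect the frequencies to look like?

I too would be trusting one badge in an unsurveyed population, where every other wearer adds to the total. Probe binding is my O4, and any B cells that grip the sugar without recognising the serotype are my unconverted cells. I suspect the frequencies will run high and suggest natural immunity that isn't there.

In humans these probes bind extra B cells, probably through Siglecs, which recognise sialic acid. Dump, decoy and two-colour gates all admit them. The human procedure is to pre-block with 10 µg/mL anti-Siglec-9 and count only exact colour pairs.

Macaque Siglecs may differ, so I'll confirm that the antibody binds macaque cells, then compare blocked and unblocked aliquots. With both serotypes together in distinct pairs, shared binders should decline while single-serotype cells persist. I'll count only cells with precisely their serotype's two fluorochromes.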